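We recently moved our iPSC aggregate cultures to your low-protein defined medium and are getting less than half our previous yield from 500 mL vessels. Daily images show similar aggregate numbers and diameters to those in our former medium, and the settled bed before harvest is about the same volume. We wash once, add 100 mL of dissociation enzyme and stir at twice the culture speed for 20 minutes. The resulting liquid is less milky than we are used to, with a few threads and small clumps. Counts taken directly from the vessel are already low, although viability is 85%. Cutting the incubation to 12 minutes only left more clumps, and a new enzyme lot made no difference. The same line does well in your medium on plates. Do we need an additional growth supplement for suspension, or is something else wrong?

You are most likely lysing cells during harvest, so a growth supplement is unlikely to help. Your aggregates indicate normal growth, while threads suggest released DNA. The new medium may leave cells more sensitive to fast, low-volume stirring, and viability misses destroyed cells.

To confirm, pellet a well-mixed 3 mL pre-harvest sample and digest in 1 mL enzyme at 37°C for 20 minutes, flicking every five and pipetting only at the end. Scale its total count to your culture volume. If that far exceeds your harvest, suspect shear. If both are low, count nuclei from undigested aggregates before revisiting growth.

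Then test these possible fixes:

- Keep 20 minutes, but stir at culture speed and finish with gentle pipetting.
- Add around 0.1% poloxamer 188 to the culture, wash and enzyme, or try 0.1 to 0.5% recombinant albumin.
- Add DNase I at 20 to 50 U/mL with magnesium to free trapped cells.

If recovery stays low, try gently rocked Accutase, collecting into medium with albumin and Y-27632. Keep your former medium until recovery, growth and morphology hold through three vessel-to-vessel passages.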